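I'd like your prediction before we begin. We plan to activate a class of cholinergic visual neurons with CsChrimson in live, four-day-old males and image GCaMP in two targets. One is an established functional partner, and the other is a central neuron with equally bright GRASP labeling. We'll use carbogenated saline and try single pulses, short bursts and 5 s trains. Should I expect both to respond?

Your prediction rests on the anatomy of one input, while your measurement reflects everything that reaches the cell in a living brain. Excitation can be wholly concealed by inhibition, and two cells sharing an input needn't be inhibited equally.

So expect the established partner to respond, but be prepared for the new one to show nothing with any of your three patterns. GRASP brightness can't tell us whether it will. The contrast would be persuasive, since the stimulation evidently worked, and you might write off a functional pathway.

If it is silent, remove inhibition before deciding. Bathe the brain for 15 minutes in 150 µM picrotoxin, which blocks GABA-A receptors and glutamate-gated chloride channels, plus 50 µM CGP54626 for GABA-B receptors. Repeat the stimulation in the drugs, and also test the mixture with 300 µM picrotoxin, which can enlarge the response. These doses have a narrow basis, so treat them as a starting point.

Look at the dendrites at the contact, since axons may stay ambiguous. Expect spontaneous activity too, and give no-retinal flies the same drugs. If the pathway was masked, you should see a rise that follows the light in experimental flies and is missing from those controls.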